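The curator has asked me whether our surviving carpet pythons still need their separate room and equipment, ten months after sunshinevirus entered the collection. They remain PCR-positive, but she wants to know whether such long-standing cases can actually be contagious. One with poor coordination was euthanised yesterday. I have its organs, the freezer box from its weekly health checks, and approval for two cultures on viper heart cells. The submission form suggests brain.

My housing advice depends on finding live virus if it is there. Brain is tempting because of the signs, but this late it tends to yield nothing even when badly damaged. A negative could persuade us to end quarantine while the snakes are still shedding.

I need the oral-cloacal swabs from that box. I will compare them by qPCR and culture the strongest, including early dates because loads fluctuate and later decline. I will vortex and clarify the fluid, filter it at 0.45 µm, and use antibacterial and antifungal medium. A clarified homogenate of pooled liver and kidney gets the other culture, and brain goes to histology. Both cultures need weekly passage, checks for syncytia and supernatant qPCR, beside uninfected snakes' samples.

A positive swab culture demonstrates infectious shedding on its collection date, so I must report that date. If it is early, I will request a culture of the strongest recent swab too. Failure would call for another high-load swab and would not justify releasing PCR-positive survivors.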